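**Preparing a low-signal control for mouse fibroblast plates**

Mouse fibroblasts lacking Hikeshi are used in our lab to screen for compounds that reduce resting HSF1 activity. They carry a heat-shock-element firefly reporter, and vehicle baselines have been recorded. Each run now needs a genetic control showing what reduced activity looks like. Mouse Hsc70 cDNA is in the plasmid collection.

Most people would first overexpress plain Hsc70, but that may brighten the wells.

1. Add a classical nuclear localization signal, because abundance cannot replace Hikeshi in delivering Hsc70 to HSF1.
2. Titrate and image it beside untargeted and export-tagged versions, because chaperone stranded in the cytoplasm may preserve luciferase instead.
3. Divide by parallel constitutive firefly readings at each dose to account for effects on the enzyme.
4. Adopt the nuclear construct only if light and Dnajb1 RNA both decline. The expected directions rest on one human cell type, so they need checking in mouse cells.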